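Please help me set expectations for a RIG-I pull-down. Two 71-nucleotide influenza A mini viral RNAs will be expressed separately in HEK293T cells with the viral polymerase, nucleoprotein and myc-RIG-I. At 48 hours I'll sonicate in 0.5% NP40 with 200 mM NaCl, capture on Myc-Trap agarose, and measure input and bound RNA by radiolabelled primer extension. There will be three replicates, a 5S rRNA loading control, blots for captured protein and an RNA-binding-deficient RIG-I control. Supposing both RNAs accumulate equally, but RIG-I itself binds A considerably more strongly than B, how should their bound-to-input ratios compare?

I start with what RNA immunoprecipitation relies on. It is usually applied to longer cellular transcripts, and assumes that the RNA is accessible, survives lysis and remains bound through washing. Influenza RNA could break the first assumption, because full-length segments are coated in nucleoprotein. At 71 nucleotides, however, these RNAs can replicate without that coat, and they carry the 5′ triphosphate and paired ends that RIG-I recognises. Polymerase may shield some ends, but it would have to shield A much more than B to cancel a considerable binding advantage, and I see no reason to expect that. Such short RNAs are also poor targets for sonication damage.

I next wonder whether IFI16, which can promote RIG-I engagement with influenza RNA, might skew recovery. It would need to be abundant enough to rival overexpressed RIG-I and strongly favour B. Both RNAs encounter the same host background, and endogenous IFI16 is low in HEK293T cells, so that seems unlikely.

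Primer extension assumes that the template can be copied, and short structured RNAs may differ in this respect. Because each extracted bound RNA is divided by its own input, that efficiency largely cancels.

I therefore expect A to give a clearly higher bound-to-input ratio than B, given comparable RIG-I capture, with the binding-deficient control near background. I would use 5S rRNA to normalise the inputs and read the difference as relative association, since washing and partial saturation mean that the fold difference need not equal the affinity ratio.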